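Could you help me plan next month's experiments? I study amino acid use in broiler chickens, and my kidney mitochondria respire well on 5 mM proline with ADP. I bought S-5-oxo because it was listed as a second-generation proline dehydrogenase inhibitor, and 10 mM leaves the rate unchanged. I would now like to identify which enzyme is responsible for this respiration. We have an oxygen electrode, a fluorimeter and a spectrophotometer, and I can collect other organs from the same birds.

Keep proline dehydrogenase (ProDH) as your leading candidate, and order tetrahydro-2-furoic acid (THFA). Your dose of S-5-oxo slows proline respiration in mouse liver mitochondria yet does practically nothing in mouse kidney, while THFA works in both. Your result could thus occur with ProDH supplying all the electrons. The evidence comes from one laboratory's mouse work, so you will have to validate both compounds in chickens.

1. Make the THFA titration your priority. Use 5 mM proline and 2 mM ADP, then test 2, 5 and 10 mM THFA against vehicle. Keep proline unchanged, since it competes with the inhibitor. Leave out glutamate and malate, which hide its contribution, and succinate, which acts synergistically with it.
2. Run S-5-oxo alongside. Include chicken liver, but borrow mouse liver mitochondria if you can, because they are the known positive control.
3. Check the enzyme itself, with both inhibitors at equal doses. Incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
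4. Stop with half a volume of 10% trichloroacetic acid, and add a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a blank without proline. Divide absorbance by (2.58 × path length in cm) to get product in mM.
5. Use your fluorimeter to follow membrane potential. Polarization on proline should withstand rotenone and atpenin A5, collapse with myxothiazol and respond to THFA.

If THFA suppresses respiration, polarization and product formation, you can credit ProDH whatever S-5-oxo does. I would search for another enzyme only if respiration persists under conditions where you have shown that ProDH is blocked.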